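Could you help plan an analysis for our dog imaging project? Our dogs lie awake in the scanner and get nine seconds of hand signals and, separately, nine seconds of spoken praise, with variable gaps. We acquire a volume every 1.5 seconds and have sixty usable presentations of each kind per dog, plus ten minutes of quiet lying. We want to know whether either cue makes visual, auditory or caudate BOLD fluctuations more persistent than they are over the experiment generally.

With just six volumes per presentation, any cue-specific exponent has to come from spliced data. Splicing generally moves the value above that of the continuous experiment and near that of spliced rest, so your proposed contrast could appear positive whatever the cue does. Here is what I would do.

1. Build the reference first, by joining sixty nine-second stretches of quiet lying in random order.
2. Extract six volumes from every cue onset and link them chronologically, making 360 points per cue.
3. Run detrended fluctuation analysis: accumulate each mean-subtracted series, detrend quadratically in windows of size s, and obtain the root-mean-square residual F(s).
4. Average F(s) across sessions by region and condition, and estimate H from F(s) ∝ s^H over small scales where every log-log curve is straight.
5. Compare signals, praise and the reference separately in each region. Base your conclusions on these contrasts, as relative measures of short-scale structure.
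6. Confirm that randomly reordered volumes give roughly 0.5. Also measure the spliced-minus-continuous difference, since the rise is not established for dogs or your timing.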